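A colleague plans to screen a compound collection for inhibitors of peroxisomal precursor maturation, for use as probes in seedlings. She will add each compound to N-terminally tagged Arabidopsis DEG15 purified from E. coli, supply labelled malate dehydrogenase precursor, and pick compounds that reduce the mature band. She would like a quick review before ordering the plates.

The screen could select inhibitors of the wrong activity. Accounts of this recombinant enzyme say that it matures her substrate but neither the thiolase nor the citrate synthase precursor, and the same correct cut has been ascribed to an unrelated protease. Losing that band therefore need not mean that specific PTS2 processing has been blocked.

Before adding compounds, she should incubate the batch with each of the three precursors, using buffer alone and inactive DEG15 as controls. It is fit for screening if every precursor yields a mature-sized band that neither control produces.

If it cuts just her original substrate, she should compare it with non-denatured cotyledon extracts to learn whether the others can be cleaved at all. Processing by wild type, but not by deg15 knockout extract or her batch, means the batch is inadequate or lacks something from the plant. Another source is then worth trying. No cleavage by wild type, or equal cleavage by the knockout, leaves the batch's quality open and sends the project into plants.

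I recommend holding the plate order until a batch processes all three.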